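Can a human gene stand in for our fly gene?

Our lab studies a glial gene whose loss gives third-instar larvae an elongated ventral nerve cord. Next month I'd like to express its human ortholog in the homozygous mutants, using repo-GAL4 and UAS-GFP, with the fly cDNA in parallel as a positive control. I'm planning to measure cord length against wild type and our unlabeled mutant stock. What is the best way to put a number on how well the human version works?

Make your baseline a homozygous mutant with one copy of the same repo-GAL4 chromosome and UAS-GFP, but neither cDNA. This driver chromosome lengthens the cord by nearly half in GlcAT-P brv¹ larvae. Its effect in your mutant is an open question, but anything similar could offset the human protein's benefit and make it look useless beside your unlabeled stock.

Raise that baseline group together with wild type and both rescue groups, select non-Tubby larvae of the same stage, and image them all alike. With D as the baseline mean, W as the wild-type mean and R as the mean for either cDNA, give D − R and its confidence interval. Then calculate (D − R)/(D − W) separately for the human and fly versions. Include mutants with each UAS-cDNA alone to catch expression that doesn't need GAL4.

A fraction near one with a tight interval supports replacement for this trait. Describe a smaller effect as partial correction in driver-carrying mutants, and show it beside the fly cDNA's value, calculated from the same D.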